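A researcher studying RNA splicing would naturally assume that an insert published as neutral is neutral. It may nevertheless contain a short regulatory motif that suppresses a splice site. A candidate that matches it could then be an equally good suppressor, although the comparison says it has no effect.

An immunologist might likewise assume that equal attractant in a collagen droplet and its surrounding medium gives cells no direction. They can still creep outward, possibly because adsorption leaves a faint gradient, so a weak directed response may disappear on subtraction. In either case, matching the control can mean that both are active.

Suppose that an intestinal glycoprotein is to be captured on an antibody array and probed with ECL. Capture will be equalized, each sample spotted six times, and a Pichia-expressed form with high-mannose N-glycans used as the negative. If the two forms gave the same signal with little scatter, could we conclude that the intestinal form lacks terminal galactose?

The yeast form stands where the neutral insert and uniform droplet stood. Tight replicates would establish that the two proteins read alike, without showing that either reads zero. Calling the intestinal form negative could therefore miss real galactose, and its status would remain unresolved.

ECL, along with GSL-1 and EEL, can bind a yeast glycoprotein in which only high-mannose N-glycans are detected. Its ECL signal can equal or surpass that of a galactosylated form. Mannose recognition is a possible explanation, and because published experience is mixed, each control needs its own test against buffer-only spots.

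To resolve the case, treat the intestinal protein with β1-4-galactosidase beside a mock digest, confirm removal independently and recheck capture. Calculate the mean plus three standard deviations of the digested wells. Assign galactose only if the mock-treated protein exceeds that value and digestion removes signal.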